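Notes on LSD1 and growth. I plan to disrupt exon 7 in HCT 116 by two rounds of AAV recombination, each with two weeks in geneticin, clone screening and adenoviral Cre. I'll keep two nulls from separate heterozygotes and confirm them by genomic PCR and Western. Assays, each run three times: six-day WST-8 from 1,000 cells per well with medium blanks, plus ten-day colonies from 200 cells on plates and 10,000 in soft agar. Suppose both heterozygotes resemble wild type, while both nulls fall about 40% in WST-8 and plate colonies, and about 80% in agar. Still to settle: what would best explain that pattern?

Let's start with the cells and see what travels with the knockout. HCT 116 is mismatch-repair deficient, so each cloning step fixes some passenger mutations, and AAV could integrate elsewhere. Could those slow growth? Our heterozygotes have already been through virus, geneticin, Cre and cloning, and they grow normally. The nulls have had an extra round, but they come from separate heterozygotes, so we would need two independent accidents giving similar defects across three assays. That is possible, but much less likely than the change they share. PCR and Western then connect that change to loss of the protein.

Next we follow the cells into the wells. They attach, divide and reduce WST-8, and the blanks remove the medium's contribution. Losing LSD1 could lower dye reduction per cell, but plate colonies fall equally without depending on that chemistry, so metabolism is unlikely to explain much.

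Finally, we count colonies, leaving behind cells that died and clusters too small to score. Over roughly seven doublings, a 40% WST-8 deficit needs only about a 10% slower growth rate. In agar, slower growth can leave many colonies below the size cutoff, so the 80% drop may partly reflect the same defect, along with poorer survival without attachment.

Our best explanation is that losing LSD1 itself reduces proliferation and colony formation, most visibly in agar, while one allele is sufficient and the gene is not essential for viability. Re-expressing LSD1 would strengthen that reading, and colony sizes would help show whether there is an additional anchorage-specific requirement.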